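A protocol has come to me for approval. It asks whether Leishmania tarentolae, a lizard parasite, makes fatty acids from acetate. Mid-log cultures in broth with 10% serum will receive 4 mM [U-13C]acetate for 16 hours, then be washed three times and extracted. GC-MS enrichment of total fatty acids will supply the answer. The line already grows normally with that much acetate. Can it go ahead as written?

Acetate toxicity is the obvious concern, but normal growth at this dose disposes of it. I'm less comfortable with the word "total". A measurement spanning an active fraction and a large inert one reports only a faint version of the activity. When cells digest a gelatin coating, for instance, a big change in distant digestion looks smaller if it is added to the less responsive digestion directly beneath them.

Here the active fraction is whatever the cells synthesise overnight, and the inert one is what they already held or collect from serum. Enrichment could be pulled down to the natural 1.5% or so, and we would announce that they don't use acetate for fatty acids.

I can't be sure of that in this species, but procyclic Trypanosoma brucei is a warning. Grown with serum, it incorporates acetate about equally into fatty acids and sterols, yet overnight 13C shows only in the sterols it makes. The larger pool gets no extra acetate, and its size probably conceals what it does get.

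Before approving, I'll request a parallel 5 ml culture with 4 mM acetate and 10 µCi of [1-14C]acetate. We'll transesterify the extract and count methyl esters separated by thin-layer chromatography. If that band is radioactive while 13C stays flat, we should adopt the radiolabel assay.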